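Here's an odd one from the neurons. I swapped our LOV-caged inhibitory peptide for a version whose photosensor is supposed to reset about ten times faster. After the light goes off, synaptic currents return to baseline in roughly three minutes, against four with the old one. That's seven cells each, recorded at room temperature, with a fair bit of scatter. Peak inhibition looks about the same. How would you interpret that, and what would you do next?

Most likely, something slower than the photosensor sets the recovery time. The peptide may stay bound to its target after the LOV domain resets, or the synapse may need minutes to reverse the inhibition, for example by rephosphorylating substrates or returning receptors. With seven scattered cells each, I wouldn't claim that three minutes differs from four. Even if it does, that fits: wild-type AsLOV2 resets in about a minute at room temperature, so a tenfold faster version could only save about that much. Similar peak inhibition suggests that the new one works, though both could be saturating.

The other possibility is that it isn't ten times faster in your fusion, since a large speedup in isolated LOV2 can shrink to a small one in the working switch. This doesn't hold for every design, so I'd check that first. Follow the recovery of 447 nm absorbance in purified protein, or of flavin fluorescence in strongly expressing HEK cells using sparse, dim test flashes. Compare both constructs at your recording temperature. If the new one is slow, recheck its sequence and try a few other fast variants, such as T418S, I427V or V416T in AsLOV2. Recovery mutations, V416T included, can also weaken caging in the dark. For any variant, including your current one, compare unnormalised currents before illumination with the old construct and untransfected cells.

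If it resets in seconds, go back to the neurons and compare a brief pulse giving about half-maximal inhibition with your usual exposure in the same cell, alternating the order. Recovery that slows after longer exposures points to a downstream change accumulating. A fixed recovery time fits either slow peptide release or a fixed downstream step. A weaker-binding peptide helps separate those, since it should speed recovery only if release is limiting, though it may cost some inhibition. Interleave the constructs, keep the microscope light red or infrared, and fit a time constant for each cell, because return to baseline is a noisy endpoint.

If you simply need faster reversal, try recording at 32 to 34°C before doing any more cloning. If it still takes minutes, design your trials around that and use whichever construct needs less light, probably the old one.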